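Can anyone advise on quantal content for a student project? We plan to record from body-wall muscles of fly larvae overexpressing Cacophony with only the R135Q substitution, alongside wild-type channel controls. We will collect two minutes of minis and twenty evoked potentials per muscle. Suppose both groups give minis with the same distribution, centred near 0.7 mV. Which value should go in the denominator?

Use each muscle's mean mini, and correct the evoked response for nonlinear summation before dividing.

That denominator becomes doubtful when minis are enlarged, as happens with overexpressed channels carrying S161L, alone or together with R135Q. Those minis can stay large after blockers remove the giant events and might contain several vesicles, which would lead you to undercount release.

Your channel carries R135Q alone, which does not produce that enlargement, and matching distributions would confirm this in your own larvae. Skip the extra low-calcium recordings and report the ordinary ratio.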